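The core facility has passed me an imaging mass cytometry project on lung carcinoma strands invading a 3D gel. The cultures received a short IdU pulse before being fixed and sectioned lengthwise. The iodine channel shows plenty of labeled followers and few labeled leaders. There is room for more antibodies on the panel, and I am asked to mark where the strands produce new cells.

IdU only tells me where DNA was copied. If cells slip forward during G2, my leaders could still be dividing fastest, and two-color FUCCI would blur that by lumping S with G2. I'll add cyclin B1 and phospho-histone H3, taking cytoplasmic cyclin B1 alone as G2, and see whether G2/S climbs tipward. I'll also request 15- to 120-minute pulses, fixed straight away, since drift should leave older, IdU-negative G2 cells foremost. Not every lab finds this, so my map needs checking against time-lapse counts of divisions per cell-hour at each position.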